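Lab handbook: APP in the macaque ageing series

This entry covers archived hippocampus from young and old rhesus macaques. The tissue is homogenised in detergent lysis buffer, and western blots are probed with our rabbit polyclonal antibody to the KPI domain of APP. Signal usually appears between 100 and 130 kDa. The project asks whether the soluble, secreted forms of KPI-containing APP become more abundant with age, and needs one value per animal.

1. Compare anti-KPI with macaque-reactive, cleavage-specific sAPPα and sAPPβ antibodies, using separate colours or parallel lanes. Human cortex can show an extra 100 kDa KPI band that neither recognises, possibly immature APP or APLP2. Macaque hippocampus may differ, so check.
2. Quantify only the KPI band aligned with their upper signals, because adding an unidentified band could distort the age comparison.
3. Label the normalised value pooled APP-KPI, since detergent also extracts full-length APP of similar size.
4. Assess secretion from the upper cleavage-specific bands, because anti-KPI cannot distinguish cleaved from uncleaved protein.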